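When a baseline does part of the treatment's work, the distance between them understates what the treatment can do.

Guard cells, which open and close leaf pores, answer a drought hormone with bursts of nuclear calcium. Their standard buffer looks like a resting condition, but its small calcium content also sets off bursts, for reasons unknown. The hormone response becomes hard to pick out.

In yeast ageing, D-serine looks like an ideal dummy for L-serine, since it can't substitute for that nutrient. Yet at high doses it too lengthens survival, and nobody knows how. Measured against it alone, L-serine loses part of its credit.

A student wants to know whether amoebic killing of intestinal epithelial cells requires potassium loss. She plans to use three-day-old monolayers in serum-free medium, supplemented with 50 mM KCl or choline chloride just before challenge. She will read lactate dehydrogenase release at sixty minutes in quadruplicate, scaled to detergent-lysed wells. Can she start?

None of her challenged wells is free of additives. She therefore can't see how much her baseline has moved, and any movement towards protection will be lost from her answer.

- **The treatment** is KCl, corresponding to the hormone or L-serine.
- **The presumed dummy** is choline chloride, corresponding to the buffer or D-serine.
- **Its unrecognised effect** is reduced killing, corresponding to background bursts or longer life.
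- **The error** is to underrate potassium, and perhaps reject its role.

She should revise first. At 50 mM, choline chloride prevents roughly two-thirds of killing in this system, and NaCl prevents more. The mechanism is unresolved. She needs a matched salt, so the yeast remedy of several doses suits her better than the plant remedy of dropping an ingredient.

She should run all three chlorides at 0, 1.5, 3, 6, 12.5, 25 and 50 mM added, and potassium sulfate at half those molarities. After subtracting each condition's parasite-free release, she can fit the cation concentration giving half inhibition. Selectivity is supported if that value is similar for both potassium salts and reliably higher for the controls.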